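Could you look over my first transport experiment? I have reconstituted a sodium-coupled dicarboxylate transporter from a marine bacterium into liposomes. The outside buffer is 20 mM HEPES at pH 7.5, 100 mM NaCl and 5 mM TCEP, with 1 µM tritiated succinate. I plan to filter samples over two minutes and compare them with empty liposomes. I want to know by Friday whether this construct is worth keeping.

Change the reductant first, because this buffer may give near-background uptake even with healthy protein. TCEP carries three carboxylates on flexible arms. It looks too large for a succinate site, but two arms could bind while the rest points into solvent, and it outnumbers your substrate 5,000 to one.

1. Leave out the reductant if the protein tolerates that. Otherwise, use 5 mM β-mercaptoethanol or at most 0.5 mM TCEP.
2. With one liposome batch, measure initial rates at 0, 0.5 and 5 mM TCEP, and at 5 mM β-mercaptoethanol. Give each condition its own empty-liposome control.
3. Match final pH, sodium and potassium. TCEP hydrochloride is acidic, and neutralising it adds cations.
4. If only TCEP lowers the rate, reduction itself is unlikely to be the cause. See whether extra succinate restores uptake before calling it competition.

Judge the construct only in a buffer whose additives leave the rate unchanged. The suggested TCEP limit rests on evidence from one transporter, so let your own titration set the final concentration.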